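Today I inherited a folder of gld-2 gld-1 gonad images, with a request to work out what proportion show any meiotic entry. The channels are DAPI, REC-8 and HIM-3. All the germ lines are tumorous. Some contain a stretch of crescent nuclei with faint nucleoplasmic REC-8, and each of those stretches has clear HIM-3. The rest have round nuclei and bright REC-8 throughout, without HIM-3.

With two translational regulators missing, I first ask whether this strain can show HIM-3 at all. I remember that gld-1 gls-1 cells begin meiosis with no detectable HIM-3, so counting by that protein misses them. If I had crescents and reduced REC-8 alongside a dark HIM-3 channel, I would request a phospho-SUN-1 stain.

But every stretch that looks meiotic here has HIM-3. The marker works in this background and the three channels agree, so I will score the folder conventionally.

I will follow each gonad from its distal end through all focal planes. A region with reduced nucleoplasmic REC-8, crescents and HIM-3 makes it positive. Persistent nucleoplasmic REC-8 with neither meiotic feature makes it negative. I will not require pachytene, since these cells may start meiosis and then give it up.

The mixture does not worry me, because this genotype often shows some entry. I will report positives divided by total gonads, list the stains, and note that the figure says nothing about completing meiosis.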